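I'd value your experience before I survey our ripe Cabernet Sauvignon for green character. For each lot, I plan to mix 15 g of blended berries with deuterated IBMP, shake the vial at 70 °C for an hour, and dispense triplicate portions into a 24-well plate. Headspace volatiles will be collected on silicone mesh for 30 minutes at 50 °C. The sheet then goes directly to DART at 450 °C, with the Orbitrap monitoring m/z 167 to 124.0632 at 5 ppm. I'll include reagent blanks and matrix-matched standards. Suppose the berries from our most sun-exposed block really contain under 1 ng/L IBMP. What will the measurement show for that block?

Headspace methods behave best in clean liquids and usually rely on chromatography for selectivity, so the question is whether your berry mash can do without both. Skins and seeds retain IBMP and reduce its release, but your hour at 70 °C lets the deuterated standard equilibrate with it. Both should then suffer similar extraction losses and ion suppression, which costs sensitivity without inflating the ratio.

Without a column, other volatiles could contribute. However, 124.0632 corresponds to C6H8N2O, and at 5 ppm the abundant terpenoids and other nitrogen-free grape volatiles cannot mimic it. The sec-butyl isomer could, but it is normally minor beside IBMP in Cabernet and is unlikely to add several ng/L. Vapour from a neighbouring well could also matter, though a 20 ng/L neighbour would need to transfer roughly 5% to add 1 ng/L. That is unlikely with a well-clamped sheet, and adjacent blanks would reveal it.

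You should see a clear internal standard signal with little or no native IBMP, correctly placing that block at the low end of your survey. Report it as below your quantification limit unless your low standards support a number, and account for any native IBMP in the calibration matrix.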